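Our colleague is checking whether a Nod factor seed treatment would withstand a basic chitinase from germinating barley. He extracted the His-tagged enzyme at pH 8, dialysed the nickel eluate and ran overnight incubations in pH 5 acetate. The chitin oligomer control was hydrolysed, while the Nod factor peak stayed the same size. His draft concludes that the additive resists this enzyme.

The resistance claim is premature. A chitinase treated this way may keep working on oligomers yet reveal its ability to cut Nod factors only under other conditions.

I request a repeat with three simultaneous changes. First, lyse cold and purify at pH 7.5, assuming the tagged protein's pI is around 9. Second, have glycerol ready at elution, add it one to one, and promptly neutralise to pH 7.0 with 500 mM sodium acetate, pH 4.0. Third, assay the fresh material in 25 mM potassium phosphate at pH 7.0. Substantial dilution makes the dialysis step unnecessary.

Each reaction should hold 60 µM additive, 0.25 µg/mL enzyme, 10 µg/mL BSA and 0.5% DMSO. Following 12 hours at 37 °C, search for acylated products against an empty-vector preparation and verify their masses.

The evidence for these conditions is limited to one chitinase, and barley's may behave differently. If the additive also survives fresh enzyme at pH 5, 6 and 7, including higher doses with imidazole controls, he can report no detectable cleavage.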